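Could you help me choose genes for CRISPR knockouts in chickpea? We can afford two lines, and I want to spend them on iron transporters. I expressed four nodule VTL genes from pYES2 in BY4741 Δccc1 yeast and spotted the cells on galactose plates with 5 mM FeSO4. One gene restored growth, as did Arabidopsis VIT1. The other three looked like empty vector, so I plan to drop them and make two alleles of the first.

Keep all four for now. A plant VTL can show no rescue in BY4741 yet restore growth in DY150, a W303 derivative, so your shortlist may reflect the yeast you used. Request DY150 Δccc1 and its parent. Repeat the spotting with and without iron, including wild-type, empty-vector and VIT1 controls in that background. Count even partial improvement over the empty-vector mutant as rescue. Your successful VIT1 control does not show that weaker activity was detectable. Evidence for this strain effect is limited, but the repeat checks it for your genes. Choose targets afterwards.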